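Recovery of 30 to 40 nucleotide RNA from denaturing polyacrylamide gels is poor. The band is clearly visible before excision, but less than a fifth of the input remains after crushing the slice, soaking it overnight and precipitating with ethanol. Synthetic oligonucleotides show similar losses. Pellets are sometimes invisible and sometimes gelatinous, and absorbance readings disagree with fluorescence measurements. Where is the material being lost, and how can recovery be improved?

The likeliest loss is at precipitation, followed by incomplete elution. Invisible pellets are easily discarded, while gelatinous ones suggest polyacrylamide carryover, which traps RNA. Similar losses with synthetic oligonucleotides point to the procedure. Gel contaminants also inflate absorbance, so use a small RNA fluorescence assay calibrated with your oligonucleotide.

For the next attempt, I would do the following.

1. Cut a tight slice and crush it finely by spinning it through a pierced 0.5 mL tube into a low-binding tube.

2. Rotate overnight in 400 µL of 0.3 M sodium acetate, pH 5.2, with 1 mM EDTA at room temperature. Use at least three gel volumes, and elute again for an hour to recover what remains.

3. Pass the eluates through a 0.45 µm cellulose acetate spin filter to remove gel fragments.

4. Add 15 to 20 µg of dyed glycogen and three volumes of ethanol. Chill for an hour at −80 °C or overnight at −20 °C, since short, dilute RNA precipitates inefficiently.

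5. Spin at 16,000 g or more for 30 minutes at 4 °C, with the hinge outward so you can locate the pellet. Rinse once with cold 80% ethanol, dry briefly and dissolve in 10 to 20 µL.

To locate the loss, take three equal oligonucleotide aliquots. Keep one untouched, precipitate one directly from elution buffer, and put one through the whole procedure. Compare them on a gel stained with SYBR Gold, which bypasses the conflicting readings. Loss in both processed samples implicates precipitation or resuspension. Loss only after gel purification implicates elution or carryover, and restaining the spent gel will reveal retained RNA. A downward smear indicates degradation and calls for fresh buffers.

Recovery above half is a reasonable target. If pellets remain troublesome, replace precipitation with a silica column rated for short RNA, using its small RNA binding conditions. If the RNA stays in the slice, use a thinner, 10% gel or electroelution.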